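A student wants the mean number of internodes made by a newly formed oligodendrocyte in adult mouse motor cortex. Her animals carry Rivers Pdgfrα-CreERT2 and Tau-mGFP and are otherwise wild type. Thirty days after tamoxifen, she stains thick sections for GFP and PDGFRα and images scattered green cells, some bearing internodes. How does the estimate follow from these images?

Recombination marks progenitors, and their descendants inherit the mark. A green myelinating cell therefore arose after induction, provided that labeling is specific and cells can be distinguished. Those conditions can fail when Tau-mGFP is combined with the efficient Kang driver, which can spread GFP throughout the CNS. Her mice carry the Rivers driver, which labels a resolvable subset, so the usual reasoning holds.

She should count internodes on each fully imaged myelinating cell. For each mouse, the mean equals total internodes divided by cells scored, and she can then average across mice.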